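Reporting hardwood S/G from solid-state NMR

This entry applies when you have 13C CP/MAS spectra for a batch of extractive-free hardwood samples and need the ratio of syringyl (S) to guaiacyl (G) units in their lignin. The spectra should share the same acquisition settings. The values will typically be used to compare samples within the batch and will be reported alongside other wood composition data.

1. Fit peaks instead of subtracting a softwood spectrum. Subtraction keeps the approximate ranking but roughly halves S/G and compresses its spread, probably because softwood's 153 ppm shoulder erases real S. Fitting lands much nearer HSQC and pyrolysis mass spectrometry.

2. Assign pseudo-Voigt peaks, initially 90% Gaussian, to S (153 ppm), G (148.5 and 146.5 ppm) and overlapping neighbors, so that stray intensity is not miscounted.

3. Tune them on one representative spectrum, moving positions only about 0.1 ppm, because overlapping peaks easily trade area.

4. Fit the batch with positions, widths and shapes locked, so that samples differ only in amplitudes.

5. Divide the S area by the summed G areas. Each represents two carbons per unit, so no correction applies.

6. Repeat about seven times, starting from 90% to 10% Gaussian. Give the mean and standard deviation to show fitting sensitivity.

7. Check residuals at the extremes and compare several samples with HSQC, because laboratories report mixed outcomes.

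8. Above a 50 MHz carbon frequency or roughly 7 kHz spinning, verify equal S and G response or use multiCP, since cross-polarization efficiencies may differ.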